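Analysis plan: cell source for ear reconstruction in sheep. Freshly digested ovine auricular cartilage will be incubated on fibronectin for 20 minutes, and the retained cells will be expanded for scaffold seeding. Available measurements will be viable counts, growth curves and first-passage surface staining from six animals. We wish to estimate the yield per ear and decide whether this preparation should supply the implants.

Pilot digests will establish yield as input minus washed-off cells, checked microscopically. About half of human septal cells can attach, far above articular or progenitor-based predictions, but laboratories differ and none of these figures establishes ovine yield.

Cultured septal fractions share marker positivity and growth, with no demonstrated matrix gain from selection, so those first two readouts will not decide our choice. Attached, unattached and unsorted cells will be compared at equal passage for three-dimensional matrix. Conflicting septal findings also warrant testing collagens I and II and multipotency in each. Unsorted cells will supply implants unless selection consistently improves matrix.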